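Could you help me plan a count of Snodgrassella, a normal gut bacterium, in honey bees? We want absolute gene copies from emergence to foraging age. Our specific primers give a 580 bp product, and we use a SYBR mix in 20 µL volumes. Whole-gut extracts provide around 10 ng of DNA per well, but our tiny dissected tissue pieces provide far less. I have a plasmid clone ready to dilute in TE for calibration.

Your main task is to give every well some background DNA. With a product this long, dilute plasmid and sparse extracts may amplify much worse than whole-gut DNA. A routine calibration could look sound while overstating whole-gut counts severalfold.

1. Linearize the clone, and check that your primers have no binding sites in pUC19.
2. Build one master mix providing, per reaction, 10 µL of 2x reagent, your primers and 1 µL of 1 ng/µL pUC19. Use it everywhere, including tissue pieces and blanks. Do not count on BSA instead.
3. Compare this 0.05 ng/µL dose with 0, 0.025 and 0.1. Higher doses can distort efficiency estimates.
4. Analyze raw curves in LinRegPCR, fitting four to six exponential cycles after baseline estimation. Convert each log10 slope to percent efficiency with 100 × (10^slope − 1).
5. Adopt the smallest dose that brings standards and both extract types together within 70–110%, with clean blanks.

This approach rests on one laboratory's microbial and soil work, so let your pilot decide whether it helps with bees.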